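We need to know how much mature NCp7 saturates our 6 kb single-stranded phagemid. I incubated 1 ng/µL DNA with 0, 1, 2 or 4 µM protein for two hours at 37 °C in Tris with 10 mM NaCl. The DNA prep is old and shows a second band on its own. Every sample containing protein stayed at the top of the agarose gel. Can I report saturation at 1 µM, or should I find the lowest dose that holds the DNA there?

Neither number would establish saturation, because DNA stuck at the origin points to aggregation. Your setup encourages it through excess protein, little salt, no magnesium and a long incubation. The second band may be linear DNA, which adds to the tendency.

Start with a fresh preparation of intact circles. Keep them at 1 ng/µL, raise NaCl to 100 mM, add 1 mM magnesium, and allow just 30 minutes at 37 °C and pH 7.4.

Next, lower the protein range. With around 3 µM nucleotides, even your smallest dose supplied one protein per three nucleotides. Try 0, 0.1, 0.2, 0.3, 0.4, 0.6 and 1 µM.

Then follow the DNA that overtakes the control band. NCp7 ties distant parts of each circle together, and the reduced size more than compensates for added mass and lost charge. Mobility should peak near one protein per 8–10 nucleotides before trailing begins. Report that dose as maximal compaction, which occurs near saturation.

Finally, dilute both components of a smeary reaction to see whether the leading band returns, and check for shrinkage by light scattering.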